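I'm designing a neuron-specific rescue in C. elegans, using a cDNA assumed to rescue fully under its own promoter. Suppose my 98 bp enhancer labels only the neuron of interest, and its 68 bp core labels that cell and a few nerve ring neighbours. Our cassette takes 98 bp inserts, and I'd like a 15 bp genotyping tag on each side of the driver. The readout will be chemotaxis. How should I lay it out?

Whether the cDNA is functional would normally come first, but rescue under its own promoter covers that. The trap is that a successful trim makes the trimmed positions look like free space. Filling positions is a different manipulation from removing them, and a regulatory fragment on its own may be governed differently from the intact sequence.

Your numbers invite a tag, core, tag design, yet those extra neurons show that the core isn't equivalent to the enhancer. If the tagged driver were inactive, you might wrongly decide that expression in this neuron cannot restore chemotaxis.

That can happen: for reasons still unknown, a core that drives expression alone may drive none between substituted flanks. Fill the slot with the native 98 bp, and genotype across the vector junctions or put the tags farther out. Avoid the bare core too, as rescue might come from the neighbours.

If the tags must go inside, first test each replacement and both together with GFP, beside the matching deletions and the intact enhancer. Use several independent marked lines, and accept only a design that preserves brightness in the target and leaves other cells dark.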